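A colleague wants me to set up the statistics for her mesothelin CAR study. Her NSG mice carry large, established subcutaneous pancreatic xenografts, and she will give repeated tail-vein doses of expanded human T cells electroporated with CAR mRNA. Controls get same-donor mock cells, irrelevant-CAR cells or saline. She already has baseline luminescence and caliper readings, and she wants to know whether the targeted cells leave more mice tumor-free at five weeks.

Her endpoint is fine. I would worry if she were injecting T cells, especially unexpanded ones, directly onto a tiny postsurgical remnant. There, mock cells alone can cure most mice, and I'd make burden during days 2–8 primary. But she is treating bulky, intact tumors through the bloodstream, so I have no reason to expect control cures to crowd out a benefit.

I'll compare five-week tumor-free proportions against each T cell control using Fisher's exact test, and report the differences with confidence intervals.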